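The Candida assay I've been reading about is meant to rank yeast isolates by the damage they do to epithelial cells. In serum-free DMEM, picked for the host cells, the reference strain makes invasive filaments while most vaginal isolates scarcely do, so they pass as harmless.

Walking analysis has a related problem. Stability is estimated from how fast similar strides drift apart, but different signals plateau at different times, so no one fitting window suits them all. In both, uniform treatment distorts the comparison.

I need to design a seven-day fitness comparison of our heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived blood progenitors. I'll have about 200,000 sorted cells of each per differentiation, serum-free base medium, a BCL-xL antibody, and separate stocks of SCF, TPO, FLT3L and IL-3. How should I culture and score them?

My genotypes correspond to the isolates or signals, and any lone cocktail would be my DMEM or fixed window. The mutants can cycle and survive better in SCF plus FLT3L, while IL-3 can leave them with fewer cells than wild type. Using only rich medium, I might simply call them unfit. Since other groups get mixed results, I need to see whether mine reverse.

I'll seed equal numbers into SCF plus FLT3L, those with IL-3 added, and all four cytokines. Bead counts from independent differentiations should show whether IL-3 drives the mutant-to-wild-type ratio under one. I'll score cycling by EdU and death by Annexin V/7-AAD, dying cells included, since raised BCL-xL would tell me only about those left alive.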